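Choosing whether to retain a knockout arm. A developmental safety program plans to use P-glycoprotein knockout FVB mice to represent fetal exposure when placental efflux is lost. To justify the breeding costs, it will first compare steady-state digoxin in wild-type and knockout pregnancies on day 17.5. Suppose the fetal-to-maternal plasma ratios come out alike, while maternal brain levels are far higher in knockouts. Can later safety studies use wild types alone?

That pattern gives no reason to drop the knockouts. In FVB mice near term, removing P-glycoprotein increases digoxin's brain-to-plasma ratio some fortyfold with almost no effect on its fetal ratio. The placental pump is nevertheless active, and its removal increases paclitaxel's fetal ratio seven- to eightfold on day 17.5. Relying on digoxin would discard the arm that reveals this protection.

Repeat the qualification as follows.

1. Set up wild-type matings and matings in which both parents are knockouts. The barrier belongs to the fetus, so a knockout mother alone is insufficient.

2. Schedule every collection for day 17.5. Both the efflux signal and plasma protein binding vary with gestational age.

3. Change the probe to paclitaxel, which is the essential correction. Dilute the Taxol formulation to 3.51 mM with water, and pump it under the skin at 1.0 µL/h for the 48 hours before collection.

4. Assay maternal and fetal plasma with a method that quantifies 0.2 ng/mL. Expect wild-type fetal levels to be just a few percent of maternal levels.

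5. Divide fetal by maternal concentration for each pregnancy, then compare the genotypes.

6. If unbound ratios are needed, dialyze the two plasmas separately. Use 100 µL containing 26 nM paclitaxel against 350 µL of phosphate-buffered saline for 12 hours at 37°C. Buffer concentration divided by plasma concentration gives each unbound fraction. Multiply the total ratio by the fetal fraction over the maternal fraction.

7. Judge efflux from the difference between genotypes. Unbound estimates remain below one even in knockouts, so a low value alone does not demonstrate pumping.

This procedure detects complete loss of the pump, which is what the program needs, although its sensitivity to partial loss is unsettled. Keep the knockout arm and qualify it with paclitaxel.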